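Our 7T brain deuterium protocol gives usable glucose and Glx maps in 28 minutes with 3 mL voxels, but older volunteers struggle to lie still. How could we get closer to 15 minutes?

I'd go to voxels of about 4 to 4.5 mL. Cutting from 28 to 15 minutes leaves 73% of your SNR, and 4.1 mL recovers that in principle, with each side growing only from 14.4 to 16 mm. Shim carefully, and expect more CSF partial volume in atrophied brains.

If you aren't already using them, Hamming-weighted acquisition and a TR of around 250 to 350 ms at the Ernst angle will improve efficiency, SAR permitting. Compare effective voxel sizes, since weighting broadens them.

If 3 mL is essential, try low-rank denoising, checking that it doesn't flatten regional differences. Concentric rings or echo planar readouts help mainly when encoding time is the limit, and won't restore lost SNR.

In some rooms, lighting adds deuterium noise even when switched off. With facilities' agreement, compare phantom noise with the lights on, off and isolated at their breaker. If isolation is repeatably quieter, scan that way, provided you can still monitor the volunteer.

Test the shorter protocol first by dropping averages or adding noise to existing data, reconstructing at the lower resolution, and comparing regional glucose and Glx values and fit errors.

For a single time point, let volunteers wait outside the scanner and scan about 60 to 90 minutes after the drink, keeping that delay consistent. Acquire three five-minute blocks so that one movement doesn't spoil everything, and offer a toilet visit, knee support and snug head padding.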